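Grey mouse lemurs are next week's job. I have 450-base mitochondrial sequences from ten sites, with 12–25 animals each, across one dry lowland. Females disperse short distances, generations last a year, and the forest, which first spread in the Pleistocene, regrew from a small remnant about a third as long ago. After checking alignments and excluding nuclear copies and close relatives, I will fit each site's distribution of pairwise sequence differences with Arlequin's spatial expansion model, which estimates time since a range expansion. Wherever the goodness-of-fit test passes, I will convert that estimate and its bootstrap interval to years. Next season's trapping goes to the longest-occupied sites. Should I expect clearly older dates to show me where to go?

Nuclear copies and close relatives could distort the distributions, but you are removing both. An uncertain mutation rate matters for absolute ages, yet it rescales every site equally and leaves their order alone. Short female dispersal produces many identical sequences within a site, which the spatial model accommodates through its migration parameter.

The harder question is what event the remaining differences date. Follow two maternal lineages backwards from one site. They either meet in a recent local ancestor or wander into neighbouring populations, since even short movements accumulate over thousands of annual generations. Those that wander generally meet only when the shrinking range crowds them together, back in the remnant. Their differences therefore reflect the regional expansion, and nothing resets that clock when lemurs reach a particular site.

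Your forest also expanded twice, while the model allows one event. If the remnant held few females for long enough, all lineages meet there, and every site estimates roughly the same date. If several lineages survived it, some pairs trace back to the first expansion and carry about three times as many differences. Drift and migration keep reshuffling those lineages among sites, so a sample of 12–25 animals may be dominated by either kind of pair. Two sites settled simultaneously could then differ threefold in apparent age, and a recently settled one could look oldest.

Your checks would not reliably expose this. The fit test has little power with one short locus, and either peak can resemble a single expansion. The bootstrap simulates from that same fitted model, so even separated intervals would not establish different settlement times.

I am fairly confident that you should not expect older dates to identify the longest-occupied sites. The risk is that you would send traps wherever ancient lineages happen to be common. Treat the dates as evidence about regional history, and choose sites using independent evidence of forest continuity, such as pollen records or proximity to the remnant.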